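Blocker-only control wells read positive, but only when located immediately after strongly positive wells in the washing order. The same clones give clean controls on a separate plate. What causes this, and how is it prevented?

This is almost certainly carryover during washing. The washer pins or pipette tips transfer phage or antibody from a strong well into the next, and even a trace can give a signal. To confirm it, put buffer-only wells on both sides of a strong positive and reverse the washing direction on a duplicate plate. The false signal should switch sides.

Clean the manifold according to the manufacturer's instructions, clear any blocked pins, and check aspiration height and overflow. The first aspiration carries the most material, so remove samples with fresh tips, then wash five or six times with 300 µL of PBS containing 0.05% Tween 20. When washing by hand, dispense without touching the wells.

If it persists, wash controls first or keep them on their own plate. Retest weak hits that followed strong wells, and any clones rejected because of these controls.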